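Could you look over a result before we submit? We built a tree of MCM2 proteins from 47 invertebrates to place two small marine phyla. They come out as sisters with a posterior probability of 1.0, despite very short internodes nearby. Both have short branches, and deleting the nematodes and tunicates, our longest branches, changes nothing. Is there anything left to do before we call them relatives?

Yes. Moderately fast lineages may still attract each other, leaving your pair united by ancestral residues. Rank divergence without your tree: count unique substitutions at nearly invariant columns, and record where 100 random sequences attach when added individually under parsimony. Remove whatever attracts at least 5%, a heuristic cutoff, and rerank for about four rounds to expose the moderate branches. If your phyla consistently rank slowest, divergence alone predicts the pairing. They could still be relatives, but report the node as indistinguishable from artifact and seek other genes or shared indels.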